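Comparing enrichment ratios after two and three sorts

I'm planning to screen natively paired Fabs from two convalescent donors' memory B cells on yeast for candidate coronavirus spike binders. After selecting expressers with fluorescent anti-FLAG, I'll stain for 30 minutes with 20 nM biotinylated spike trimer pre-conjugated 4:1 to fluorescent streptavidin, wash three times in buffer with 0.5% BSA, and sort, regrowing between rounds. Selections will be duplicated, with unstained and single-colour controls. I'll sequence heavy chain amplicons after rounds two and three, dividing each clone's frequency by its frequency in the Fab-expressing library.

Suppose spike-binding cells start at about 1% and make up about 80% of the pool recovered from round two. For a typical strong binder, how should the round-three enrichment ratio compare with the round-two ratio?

I picture a yeast cell displaying a strong binder. During thirty minutes in 20 nM multivalent spike, it becomes well labelled, and avidity holds the probe through the washes and the wait for sorting. It then regrows, is induced again and faces the same test. In round three, however, most of its neighbours pass too.

Could its success come from sticking to streptavidin, or from faster growth? Some clones may benefit, and soluble antibody testing will identify them. But the pool is stipulated to be 80% spike binders, so reagent binders occupy at most the remaining fifth. They would need a substantial advantage to displace strong binders in one round. Growth and amplification differences can shift individual ratios, but give me no reason to expect a large systematic change among strong binders.

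Both ratios share the same denominator. Going from 1% to 80% gives about 80-fold enrichment, and even complete purity gives only 100-fold on average.

I therefore expect the round-three ratio to be similar or slightly higher, roughly 1 to 1.25 times the round-two value. A strong binder could gain somewhat more by displacing weak ones under a tight gate, but a plateau is the expected sign of successful selection.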